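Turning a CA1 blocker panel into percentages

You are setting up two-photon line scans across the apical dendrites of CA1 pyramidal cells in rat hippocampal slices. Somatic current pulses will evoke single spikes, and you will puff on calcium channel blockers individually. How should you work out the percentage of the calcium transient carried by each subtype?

**Possible fault:** A blocker that alters the spike invalidates simple subtraction. In mouse layer-5 proximal apical dendrites, blocking N-type channels gives a wider spike and more calcium. The T-type pair ML218 plus NNC 55-0396 gives a lower spike and less calcium. Reports from different labs are mixed, so find out what CA1 does.

**Main test:** Use voltage imaging or a dendritic electrode at the scan position. Compare spike height and width before and after each puff, and repeat with vehicle.

**Follow-up:** If calcium increases, or broadening appears in the 0.5 ms following the peak, apply 1 μM iberiotoxin locally to block BK channels. Add the calcium blocker and compare against iberiotoxin alone. Always do this for N-type block (1 μM ω-conotoxin-GVIA). A decrease estimates entry during the broadened spike only, while a remaining increase points beyond BK. Lost spike height is not remedied this way.

**Action:** Enter an approximate channel percentage when the drug is selective, calcium drops and the waveform holds. Otherwise, head the column "drug-sensitive fraction" and leave the subtypes unranked.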